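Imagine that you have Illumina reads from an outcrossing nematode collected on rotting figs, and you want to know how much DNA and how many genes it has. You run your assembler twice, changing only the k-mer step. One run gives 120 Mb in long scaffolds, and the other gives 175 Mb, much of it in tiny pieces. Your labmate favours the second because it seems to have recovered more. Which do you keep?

Map the reads back to both before choosing. After removing duplicates, measure depth and SNPs per base, and hold these against the homozygous coverage and heterozygosity predicted by the raw k-mer spectrum. Why? When alleles become separate contigs, each attracts its own reads, so coverage falls and variants vanish. Merged paralogs push both numbers up.

Your labmate equates length with completeness, but one small setting can splinter a heterozygous genome, inflating it by around half even as real sequence drops out. Keep the contiguous assembly whose size and heterozygosity fit the spectrum.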